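An evolutionary biochemist would naturally believe that a substitution occurred on an ancient branch if alternative reconstructions all put it there. But when few descendants are sampled, separate later gains can be merged into one early event. Every reconstruction from those sequences carries that bias.

Likewise, antibodies against two parts of a long proline-arginine repeat protein can both fail to stain mouse tissue that contains it. Each needs an exposed target, which the protein's shape possibly denies them. In either case, one weakness produces several matching answers.

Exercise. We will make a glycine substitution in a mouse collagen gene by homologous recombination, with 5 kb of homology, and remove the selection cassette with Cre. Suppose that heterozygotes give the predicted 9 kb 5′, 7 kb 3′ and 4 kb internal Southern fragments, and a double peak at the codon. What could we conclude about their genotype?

Solution. All four observations come from a narrow interval, so anything that leaves this interval looking right will satisfy them all. The interval limits us as sampling limits the reconstructions and exposure limits the stains. A tandem duplication of, say, 60 kb could hold one normal and one correctly targeted copy, yielding every predicted fragment. With the other chromosome also contributing normal sequence, we would count one normal copy where there are two, and might overestimate mutant collagen.

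We could conclude only that the mutation is present and the fragments are consistent with correct targeting. To claim replacement, show that homozygotes lose the normal band, or measure dosage in the heterozygotes. After correction for loading, their normal band should be half as strong as in wild type. A full-strength band, twice the mutant one, indicates a retained copy.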